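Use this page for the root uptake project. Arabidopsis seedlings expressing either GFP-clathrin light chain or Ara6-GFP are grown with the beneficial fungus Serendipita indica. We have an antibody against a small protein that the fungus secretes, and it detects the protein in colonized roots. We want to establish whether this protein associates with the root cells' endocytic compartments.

1. Harvest well-colonized roots, since cargo-bearing vesicles are likely to be scarce. Homogenize without detergent to preserve membranes, and remove debris.
2. Spin at 30,000 × g and save the pellet as the leading candidate. Plant clathrin persists on early endosomes, so selecting only small vesicles could discard most of the recoverable cargo.
3. Spin the remaining liquid at 100,000 × g and save that pellet too. Support for the slower fraction is qualitative and comes from blight-infected leaves, so roots need their own check.
4. Immunopurify each pellet separately on anti-GFP beads in detergent-free buffer. Crude blots cannot distinguish cargo on host compartments from cargo on fungal vesicles.
5. Match eluates by root mass and choose the fraction using total cargo and cargo divided by captured bait. The ratio allows for unequal capture.
6. Confirm that eluates lack ER, Golgi and plastid markers and a fungal protein that stays extracellular, because these can all sediment.
7. Report association only, unless further evidence such as protease protection shows enclosure.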